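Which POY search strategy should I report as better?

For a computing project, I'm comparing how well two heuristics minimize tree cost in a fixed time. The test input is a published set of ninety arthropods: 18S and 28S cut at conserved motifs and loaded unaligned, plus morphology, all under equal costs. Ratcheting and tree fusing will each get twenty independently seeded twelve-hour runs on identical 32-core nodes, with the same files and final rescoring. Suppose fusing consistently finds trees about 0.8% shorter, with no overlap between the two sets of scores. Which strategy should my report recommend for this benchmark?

Your question is which heuristic reaches a lower cost in twelve hours, so an objection matters only if it makes those costs incomparable or the contest unfair.

With unaligned sequences, POY estimates each tree's cost through direct optimization, which is itself heuristic. Different optimization settings can give the same topology different scores, and that could conceivably manufacture a gap of this size. You use the same files, equal costs and the same final rescoring, though, so both strategies are measured with one ruler.

A systematist might object to cutting ribosomal genes at conserved motifs, or to weighting indels, substitutions and morphology equally. Arthropod 18S and 28S contain regions of very variable length, and those choices can certainly alter the inferred relationships. Here they simply define the problem that both searches must solve. A shorter tree need not be closer to the true phylogeny, but you are not claiming that it is.

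Then there is the computing budget. Fusing needs a pool of trees to exchange clades between, and it may exploit 32 cores differently from a ratchet. In independently seeded runs as you describe them, building that pool comes out of the same twelve hours. Making better use of identical hardware is part of what a fixed-time benchmark measures, even if the ratchet might catch up given a week.

Finally, 0.8% may sound small enough to be luck. Much of a tree's length is unavoidable under any reasonable topology, however, so competitive searches usually differ by small percentages. The relevant yardstick is variation between seeds, and if the worst of twenty fusing runs beats the best of twenty ratchet runs, chance is not a credible explanation.

Recommend tree fusing. Say that on this dataset, under equal costs and a twelve-hour limit on 32 cores, it found trees about 0.8% shorter, with no overlap across twenty runs per strategy. Given that outcome, you can state the conclusion with high confidence and without further runs.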